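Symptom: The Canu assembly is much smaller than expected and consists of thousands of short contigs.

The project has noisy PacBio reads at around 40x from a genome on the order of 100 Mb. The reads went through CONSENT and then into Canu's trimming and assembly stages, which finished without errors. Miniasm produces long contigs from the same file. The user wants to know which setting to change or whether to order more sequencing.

**Likely cause:** CONSENT has taken the place of Canu's own correction. This can cost an order of magnitude or more in NGA50, leaving it at tens of kilobases, with roughly a third of the genome absent. Leftover errors may be failing Canu's stricter filters, though that is unconfirmed. The long miniasm contigs argue against a shortage of data.

**Fix:** Before changing thresholds or buying coverage, run all of Canu on the original reads in a fresh directory. In Canu 2, use `-pacbio raw.fastq.gz` and omit `-corrected`. Evidence for this failure is narrow and does not extend to HiFi or Nanopore reads, so treat the rerun as your test of the diagnosis.

**Verification:**

1. Sum all contigs, and then only those longer than 50 kb. Both sums should now be close to genome size. Examine NGA50 and misassemblies if you have a reference.
2. Try miniasm on the original reads and polish the result. Correction can break up miniasm assemblies as well, so the existing draft may be beatable. Compare base accuracy too, as miniasm does not remove errors itself.
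3. Select among the finished pipelines using your actual reads. Small or simulated test sets can miss this failure and pick the wrong winner. Even a full Canu run may trail miniasm.

**Optional improvement with a genome-wide optical map:**

1. Digest the corrected-read miniasm contigs in silico and place them on the map, accepting low scores.
2. Number map fragments in order, chromosome by chromosome.
3. Tag each read with the fragments covered by its best contig alignment, unless that contig is unplaced.
4. Close numbering gaps left by unused tags within each chromosome.
5. Run Kermit to drop overlaps whose tags neither match nor adjoin. Turn off label propagation, which can shorten the assembly.
6. Keep the result only if it beats the unguided version, because gains with real, imperfect maps are uncertain.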